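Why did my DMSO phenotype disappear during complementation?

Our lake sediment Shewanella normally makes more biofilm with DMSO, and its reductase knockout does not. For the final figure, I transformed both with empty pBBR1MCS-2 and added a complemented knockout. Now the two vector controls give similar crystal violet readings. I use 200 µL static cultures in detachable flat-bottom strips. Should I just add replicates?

First look at where the purple is. An empty vector can boost the band at the meniscus, while DMSO-dependent attachment can sit mainly on the base. If the base holds fraction f of untreated stain and it alone changes k-fold, the total changes by 1 + f(k − 1). Tripling the base doubles the total at f = 0.5, but gives just 1.2-fold at f = 0.1. Replicates will not undo that compression.

Rerun your three strains beside the untransformed parent and knockout, all with and without DMSO. Stain and dry the strips, then snap them out and photograph them from the side and beneath before adding solvent. Give the band and the base their own scores, having decided in advance that the base is your main outcome.

Thicker bands in the transformants, with a base response in the parent but not the knockout, would support masking. How widely vectors do this, and why, is unknown, so those untransformed controls matter. Confirm the rescue independently by measuring dimethyl sulfide.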